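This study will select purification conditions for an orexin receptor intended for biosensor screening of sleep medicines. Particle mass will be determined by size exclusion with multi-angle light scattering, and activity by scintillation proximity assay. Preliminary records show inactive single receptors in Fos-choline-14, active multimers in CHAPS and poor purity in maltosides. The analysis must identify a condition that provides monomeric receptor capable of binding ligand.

The primary candidate will contain both Fos-choline-14 and CHAPS, at 0.25% and 0.1% (w/v) respectively for solubilization, and at 0.1% each for affinity and size-exclusion steps. Ligand at 1 µM and cholesteryl hemisuccinate at 10% of detergent weight will be present throughout.

Schemes that taper Fos-choline-14 below CHAPS will be excluded. Although they appear protective, CHAPS-rich buffers favor multimers, whose binding would make an unsuitable condition score well. CHAPS is deliberately set far beneath its critical micelle concentration of about 0.5%, since it serves as an additive to Fos-choline-14 micelles.

The endpoint will be specific binding per milligram in fractions identified as monomeric after correcting for bound detergent. Negative-stain microscopy will confirm size. We will report the apparent active fraction as Bmax in pmol/mg times mass in kDa, divided by one million.

The starting values derive solely from melatonin receptor MT1, and it is unknown whether the ratio or the absolute CHAPS level is decisive. Any optimization will therefore hold Fos-choline-14 steady and select the minimum CHAPS concentration that sustains monomer binding.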